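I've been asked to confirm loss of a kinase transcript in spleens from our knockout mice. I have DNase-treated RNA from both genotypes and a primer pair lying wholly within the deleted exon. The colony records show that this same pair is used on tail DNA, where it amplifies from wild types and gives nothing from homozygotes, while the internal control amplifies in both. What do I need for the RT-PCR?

First I should ask whether anything left in the knockout genome can amplify with these primers. A retrocopy, meaning a reinserted spliced mRNA, can keep both sites and, if transcribed, make a true null look positive. But such a copy would also have amplified from homozygous tail DNA, and nothing did.

So I'll use this pair as usual, with no-RT controls and a reference transcript. I expect blank knockout lanes and will read them as loss of RNA containing that exon. Excluding exon-skipped messages would take primers outside the deletion.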